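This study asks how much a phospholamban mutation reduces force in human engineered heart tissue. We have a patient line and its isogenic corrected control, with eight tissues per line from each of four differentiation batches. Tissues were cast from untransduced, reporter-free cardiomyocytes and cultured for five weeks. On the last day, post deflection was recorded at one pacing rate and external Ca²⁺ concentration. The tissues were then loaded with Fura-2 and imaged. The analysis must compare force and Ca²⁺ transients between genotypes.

The Ca²⁺ indicator entered these tissues only after force had been recorded. A sensor such as GCaMP, expressed for weeks, can distort a genotype comparison because sustained buffering may relieve disease in mutants while weakening controls. These tissues had no such exposure, and a dye added afterward cannot change an earlier force reading. We will therefore compare the genotypes directly, with no additional arms.

1. We will convert deflection to force using the calibrated post stiffness. Active force will be peak minus diastolic force, averaged over steady paced beats to give one value per tissue.

2. An analyst blinded to genotype will apply the same exclusions to both lines, covering broken tissues, tracking failures and failure to follow pacing. We will report exclusions by genotype.

3. We will calculate R = mean mutant force / mean control force within each batch, and plot the absolute forces alongside these ratios.

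4. We will average the four values of log R and form a 95% t interval with three degrees of freedom, so that batch is the unit of replication. After exponentiating, we will report 1 − R and its interval as the force deficit.

5. We will subtract background at each excitation wavelength and calculate the Fura-2 340/380 ratio. For each tissue, we will extract the diastolic ratio, amplitude, decay constant and time to 80% decay. The last of these can reveal slow late recovery that the others miss.

6. We will compare these measures between genotypes using within-batch differences. Fura-2 buffers Ca²⁺ during imaging, so we will state the loading conditions and confirm that they were the same for both lines.

The force deficit will be reported as the mutation's effect in this patient background, at the age, pacing rate and external Ca²⁺ tested.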